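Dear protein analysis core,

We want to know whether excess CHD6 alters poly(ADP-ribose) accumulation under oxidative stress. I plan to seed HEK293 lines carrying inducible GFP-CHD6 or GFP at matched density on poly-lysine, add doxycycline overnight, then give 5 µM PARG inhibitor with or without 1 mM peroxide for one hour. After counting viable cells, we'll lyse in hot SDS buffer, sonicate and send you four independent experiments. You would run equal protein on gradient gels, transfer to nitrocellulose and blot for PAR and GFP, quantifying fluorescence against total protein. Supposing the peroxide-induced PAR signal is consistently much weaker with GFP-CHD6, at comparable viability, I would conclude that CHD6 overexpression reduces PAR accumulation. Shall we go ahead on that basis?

The proposed conclusion depends on whether a weaker blot signal could arise without the cells having accumulated less PAR. One possibility is unequal peroxide exposure, since cells consume peroxide and a denser culture receives less per cell. Matched seeding and only overnight induction leave little room for a large difference, and the cell counts would reveal one. Doxycycline is present in both lines. Selective loss of damaged cells is also unlikely to explain the result, given the poly-lysine coating, comparable viability and equal protein loading.

PAR can also be made or destroyed during harvesting. The PARG inhibitor slows degradation, while hot SDS inactivates both PARPs and hydrolases before sonication creates new DNA breaks. Counting introduces some delay, but both lines share it. Heating can release ADP-ribose attached to glutamate and aspartate, although much of the damage-induced modification is on serine, which is more stable. Neither effect is a likely source of a large, consistent difference between identically handled samples.

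Heavily PARylated proteins can migrate and transfer poorly, so longer chains might conceivably look like less polymer. However, gradient gels display a broad smear, and such a redistribution would probably show as a shift towards the top of the lane. GFP-CHD6, at over 300 kDa, also gives a rough indication that large proteins are transferring.

Finally, an hour of strong oxidative stress with PARG inhibited measures cumulative polymer, which could fall through reduced damage, lower PARP activity or a limited NAD supply. These would be explanations for reduced accumulation, and the claim does not choose among them.

The experiment can go ahead as planned. The risk of a misleading result appears low, and a consistently much weaker signal would support, with reasonable confidence, the conclusion that CHD6 overexpression reduces PAR accumulation in these cells under peroxide stress with PARG inhibited.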